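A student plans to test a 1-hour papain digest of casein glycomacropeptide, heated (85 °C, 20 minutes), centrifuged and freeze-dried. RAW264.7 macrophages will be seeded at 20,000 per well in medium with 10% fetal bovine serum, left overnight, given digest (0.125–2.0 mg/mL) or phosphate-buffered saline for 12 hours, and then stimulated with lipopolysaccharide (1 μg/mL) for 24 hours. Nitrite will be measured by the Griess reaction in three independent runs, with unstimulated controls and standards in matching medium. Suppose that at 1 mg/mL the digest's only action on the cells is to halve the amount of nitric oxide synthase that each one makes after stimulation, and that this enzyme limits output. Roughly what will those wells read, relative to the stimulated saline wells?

Let's follow a macrophage through the experiment. It attaches overnight, spends 12 hours with digest and then meets lipopolysaccharide. Over the next few hours it makes nitric oxide synthase, and for the rest of the day it releases nitric oxide, a fairly constant share of which accumulates as nitrite. By our assumption, the treated cell has the same neighbours, health and timing as the control, but half the enzyme.

Could the control cell run short of something and hide the difference? Assuming a 96-well plate, two or three doublings bring us to roughly 80,000–160,000 cells, which is crowded by the end but workable, especially as stimulation slows division. We might expect roughly 20–50 μM nitrite, against about 400 μM arginine in DMEM or over 1 mM in RPMI. Even allowing for nitrate formation and other arginine use, substrate should remain, consistent with the enzyme limiting output. Nitric oxide can also inhibit its own synthase, which might narrow the gap slightly, but is unlikely to erase a twofold difference.

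Next we follow the nitrite into the Griess reagent. Could the digest consume it or alter the colour? To mislead us, it would have to remove a sizeable fraction of the signal. Glycomacropeptide has no cysteine and essentially no aromatic residues, so it is a poor scavenger, and 1 mg/mL is modest beside the several mg/mL of serum protein already present. Standards in matching medium cover what remains.

We should therefore expect those wells to read about half the stimulated saline value after subtracting the unstimulated background. The raw ratio will be a little higher. For illustration, if saline wells give 40 μM and unstimulated wells give 2 μM, the digest wells should give about 21 μM.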